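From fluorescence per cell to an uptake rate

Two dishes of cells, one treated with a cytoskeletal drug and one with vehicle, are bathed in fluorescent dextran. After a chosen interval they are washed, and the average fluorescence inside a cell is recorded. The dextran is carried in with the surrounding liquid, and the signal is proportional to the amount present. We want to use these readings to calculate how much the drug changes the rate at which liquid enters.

Choose an interval so brief that almost nothing has left, usually about one minute. The reason follows from mass balance.

Let tracer enter at rate J and leave a single pool with rate constant k. Then dF/dt = J − kF, and initially empty cells contain

F(t) = (J/k)(1 − exp(−kt)).

At early times, F ≈ Jt(1 − kt/2). Thus F/t estimates J within about 10% only when t < 0.2/k. Late readings approach J/k, confounding entry with exit.

Exit can remove roughly 40% of a load in five minutes, and Latrunculin A can inhibit both directions. Suppose a drug halves J and abolishes k. Treated cells then contain Jt/2, which equals the control value near t = 1.6/k. With an illustrative k of 0.2 per minute, the defect is clear at one minute and invisible at eight.

Therefore, measure k independently before trusting equal signals. Load untreated cells for two hours, wash, and record the initial fractional loss per minute in drug and vehicle. One pool is a simplification, and slow compartments can make this estimate too low, so also confirm early linearity in controls. Then divide the treated short-pulse signal by the control signal.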